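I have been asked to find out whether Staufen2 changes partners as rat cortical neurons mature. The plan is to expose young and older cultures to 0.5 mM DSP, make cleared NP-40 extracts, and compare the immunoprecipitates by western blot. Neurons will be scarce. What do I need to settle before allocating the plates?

I need to know where Staufen2 goes during the spin. In a cultured human line, this dose pellets most of an N-terminal FMRP fragment. A similar loss is possible with my bait in neurons, and extracts alone would make it look like low expression.

At each age, I'll blot matched portions of pellet and supernatant after no DSP, 10 µM and 0.5 mM. If DSP is removing bait, the pellet band will grow with dose, and I'll titrate down. The remaining plates get the highest dose that keeps Staufen2 largely soluble at both ages.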